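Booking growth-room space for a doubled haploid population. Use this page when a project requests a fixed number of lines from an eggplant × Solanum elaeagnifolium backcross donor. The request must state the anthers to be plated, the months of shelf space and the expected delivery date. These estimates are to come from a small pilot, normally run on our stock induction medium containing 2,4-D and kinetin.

1. Include two media in the pilot. Alongside the stock, prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, altering nothing. Certain donors of this pedigree only callus on the stock but form embryos on this medium, which shortens the booking considerably.
2. Select anthers rich in vacuolate microspores (5.5–6 mm), and distribute each bud across both media under identical conditions. This prevents stage differences from biasing the choice.
3. Enter embryos and callus separately at months one and two, because pooling them conceals the faster route.
4. Verify plants by flow cytometry, and check diploids for near-complete loss of donor heterozygosity. Somatic regenerants cannot fill the order.
5. Allow about six weeks to seedlings from embryos, or three to four months to shoots from callus. Add time for acclimatisation and doubling.
6. Divide lines requested by confirmed doubled haploids per pilot anther, since quicker embryos need not mean more finished lines.
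7. Book for the zeatin riboside medium if it produced more microspore-derived embryos. Otherwise book for the stock, including callus regeneration.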